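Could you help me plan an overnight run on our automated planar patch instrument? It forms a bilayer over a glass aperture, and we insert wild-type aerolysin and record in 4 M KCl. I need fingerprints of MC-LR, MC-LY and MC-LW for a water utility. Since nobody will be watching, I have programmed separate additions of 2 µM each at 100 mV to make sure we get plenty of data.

Change the dosing before you leave, or you may record blocked pores all night. Aerolysin traps these peptides so readily, and for so long, that micromolar additions cause stepped blockades that frequently never reopen. Automation does not alter that.

1. Program final cis concentrations of 50 nM for MC-LR and at most 25 nM for MC-LY and MC-LW.
2. Set 160 mV throughout, since the last two leave too slowly at 100 mV.
3. Watch a few minutes of each yourself, and dilute any standard that gives two levels or sticks.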